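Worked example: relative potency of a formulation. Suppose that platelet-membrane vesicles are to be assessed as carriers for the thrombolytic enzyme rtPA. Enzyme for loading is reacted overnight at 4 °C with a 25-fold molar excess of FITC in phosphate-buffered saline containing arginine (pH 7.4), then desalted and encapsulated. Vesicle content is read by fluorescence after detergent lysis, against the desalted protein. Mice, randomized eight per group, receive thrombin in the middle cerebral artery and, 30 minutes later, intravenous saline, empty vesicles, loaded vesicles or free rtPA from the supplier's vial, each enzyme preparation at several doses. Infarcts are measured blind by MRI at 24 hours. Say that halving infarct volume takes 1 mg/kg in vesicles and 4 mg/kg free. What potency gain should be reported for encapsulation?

Relative potency is the ratio of doses giving the same effect, here 4 mg/kg divided by 1 mg/kg. Attributing that ratio to encapsulation requires comparable enzyme in both arms and an accurate vesicle dose.

Only the encapsulated enzyme carries FITC, which modifies amines and could impair catalysis or fibrin binding. A 25-fold excess sounds heavy, but at pH 7.4 and 4 °C, lysines are mostly protonated and react slowly. Arginine, typically present at tens to hundreds of millimolar to keep rtPA soluble, also supplies a competing alpha-amino group in large excess over the protein. Labelling should therefore be light, and substantial inactivation is unlikely. Any loss would also make the observed gain conservative: an illustrative 20% loss would mean a true gain of fivefold. It could not create the advantage.

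The dose assay could mislead if packed fluorescein self-quenched, causing vesicle content to be underestimated. Detergent lysis relieves that crowding, however, and the standard is the same labelled preparation, so the degree of labelling cancels. Residual fluorescein-arginine is small enough to be largely removed by desalting. Erasing the gain would require a fourfold underestimate of enzyme content, which is implausible with this calibration.

The gain to report is approximately fourfold per milligram of rtPA, with a confidence interval from the dose–response fits. It applies to halving infarct volume at 24 hours in this model, with treatment at 30 minutes. The empty-vesicle group will show whether the carrier contributes protection of its own.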